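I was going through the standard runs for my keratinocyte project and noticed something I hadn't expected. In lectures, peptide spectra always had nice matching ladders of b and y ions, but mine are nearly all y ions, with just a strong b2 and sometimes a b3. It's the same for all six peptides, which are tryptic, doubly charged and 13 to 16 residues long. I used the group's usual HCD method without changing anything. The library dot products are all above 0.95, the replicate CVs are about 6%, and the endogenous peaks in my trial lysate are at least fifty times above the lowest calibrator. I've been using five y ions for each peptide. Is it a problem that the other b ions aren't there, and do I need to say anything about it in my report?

No, that is just how doubly charged tryptic peptides normally look in HCD. The C-terminal lysine or arginine holds on to a proton, favouring y ions, while the less stable long b ions break down further, often ending at b2. Matching ladders are more typical of ion trap CID or teaching diagrams.

Your dot products, CVs and signal all show that the method is working, so keep it and your five y ions as they are.

The report needs no special explanation. List the ions and collision energy in the methods, and if you show a spectrum, you could add: "Spectra were dominated by y ions, as expected for HCD of tryptic peptides, and five y ions per peptide were used for quantification."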